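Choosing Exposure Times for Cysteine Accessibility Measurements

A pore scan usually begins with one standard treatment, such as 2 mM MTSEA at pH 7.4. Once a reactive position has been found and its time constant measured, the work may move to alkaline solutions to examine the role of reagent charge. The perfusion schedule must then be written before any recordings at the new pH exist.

Base the schedule on τ ≈ τmin × (1 + K/C), where C is the active concentration and K gives half the maximal rate. Millimolar reagent may already bring τ close to its floor, τmin, which is thought to reflect slow exposure of the cysteine. Proportional scaling then exaggerates the slowing, while crediting the larger thiolate fraction can leave the application too short.

Estimate the charged fraction from the final solution's pH as 1/(1 + 10^(pH − 8.5)). It falls about tenfold at pH 9.5 and thirtyfold at 10.0. For a tenfold fall, start by assuming that τ doubles. Schedule four to five of those doubled time constants, continuing if the current has not leveled off.

This starting estimate rests on little evidence, so replace it with measurements at 2 and 0.1 mM at each pH. Regress τ on 1/C for the charged and neutral forms separately, allowing an intercept. Use the form that orders all conditions along one rising line, taking τmin from the intercept and K from slope divided by intercept to set later exposures.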